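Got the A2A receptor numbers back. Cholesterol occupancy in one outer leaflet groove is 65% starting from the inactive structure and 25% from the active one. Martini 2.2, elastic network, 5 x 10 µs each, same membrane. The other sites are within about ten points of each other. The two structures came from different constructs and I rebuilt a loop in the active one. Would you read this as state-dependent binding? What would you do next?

Not yet. The difference may be real, but you changed the construct and a loop along with the state, and the elastic network preserves all three. My first suspect is the rebuilt loop if it is extracellular or attaches to the helices forming that groove. If it is the distant intracellular loop 3, construct differences and sampling move up the list.

Start with the five individual occupancies for each structure and their time traces. Two well separated groups, each with dozens of binding events, would make the difference credible for these models. If one or two long stays produce the 65%, extend the runs before interpreting it. Agreement at the other sites is reassuring, but doesn't exclude a local artefact.

Next, overlay the structures at the groove. See whether the loop covers the entrance or has elastic bonds pinning it across the helices. Compare sequences, since many A2A constructs carry thermostabilising mutations, and check missing side chains, extracellular disulfides and secondary structure assignments. Use the same groove residues in both analyses, and compare cholesterol density maps in case the lipid has simply shifted outside your site definition.

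Check the groove's bulky side chains in both sets of trajectories too. The network holds only the backbone, so an aromatic could swing outward and reshape the site in all five replicas. If one does, compare occupancy in native and flipped frames. Restrain it in the reruns only if experimental structures and atomistic runs of that state keep it inward, since a real rotamer change could be part of activation.

I would then rebuild both states with the same sequence and boundaries, fusion partners removed, and identical network settings. If the loop is nearby, remove its elastic bonds and try two or three conformations. A useful control is to rebuild the same loop in the inactive structure and see whether occupancy falls. Five runs of 10 µs per model is a reasonable start.

The most persuasive test is a second, independent structure of each state, such as 4EIY for inactive and 5G53 for fully active, if you haven't used them. Agonist-only structures are generally intermediates. If occupancy follows state across those models, I'd report a state-dependent preference, which at face value is only about 1 kcal/mol. If it follows the loop or construct, compare the groove atomistically before making any claim.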